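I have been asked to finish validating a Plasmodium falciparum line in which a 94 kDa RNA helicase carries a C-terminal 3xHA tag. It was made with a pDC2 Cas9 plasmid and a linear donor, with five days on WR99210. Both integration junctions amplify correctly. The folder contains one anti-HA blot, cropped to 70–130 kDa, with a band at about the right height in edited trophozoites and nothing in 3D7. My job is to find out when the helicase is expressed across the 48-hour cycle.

The pDC2 backbone catches my eye, because its Cas9 often carries 3xHA too and can stay expressed after brief selection. Full-length Cas9 runs near 168 kDa, outside this crop, and a presumed fragment can run near 95 kDa, right on my helicase. Untransfected 3D7 would be blank either way, and junction PCR cannot identify a protein. I could spend a week charting Cas9.

I will read the map first. If Cas9 has HA, I need trophozoites from a line expressing that Cas9 and no other HA protein, loaded beside 3D7 and our line. I will run a long gel and image the entire membrane. That extra lane only counts if it shows the 168 kDa band.

A band missing from both controls can be assigned to the helicase. If I cannot separate it from a shared band, I need a helicase antibody, another tag or a verified Cas9-free clone. Evidence on how often Cas9 lingers is thin, so I will also check our culture with anti-Cas9 and plasmid PCR. The time course waits until then.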